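Whatever is lost in preparing a sample may hold more than its share of the target. On seedling roots, for instance, clump-forming bacteria build heavy layers that break away during washing. Counts from the washed roots then shortchange exactly the strains that grew most thickly.

Likewise, crabs store a moulting hormone in small patches of a delicate organ. If dissection leaves those patches behind, the assay finds almost none, although an evenly spread control peptide looks normal. In each case, a handling loss is mistaken for biology.

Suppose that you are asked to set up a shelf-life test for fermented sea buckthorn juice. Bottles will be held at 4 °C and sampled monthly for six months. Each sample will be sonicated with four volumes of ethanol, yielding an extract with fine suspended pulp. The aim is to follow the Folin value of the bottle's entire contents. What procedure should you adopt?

Some material has to go before absorbance can be read, and any target that leaves with it will seem never to have been there. Pulp, like the bacterial layers and hormone patches, probably carries part of what you want. Early removal, by membrane or centrifuge, sacrifices around a fifth to a third of the signal. If that share grows in storage, you would report it as decay. Careful handling helps with roots and organs, but pulp must be removed regardless, so let it react first.

1. Resuspend the extract before every dilution or transfer.
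2. Complete the Folin reaction on the uncleared aliquot, staggering tubes to keep timings equal.
3. Filter samples, standards and blanks through 0.22 μm Nylon 66.
4. Read promptly at 760 nm.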